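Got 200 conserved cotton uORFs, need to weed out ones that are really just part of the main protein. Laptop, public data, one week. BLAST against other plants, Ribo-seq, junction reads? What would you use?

I'd use BLAST first, then junction reads on the suspects. Measure how common fusion is, since real regulators can have fused isoforms across distant plants.

- Flag uORFs that overlap coding sequence in another cotton isoform, or lack a stop before the main CDS.
- Search plant RefSeq transcripts with tBLASTx (E-value up to 2000 for short queries). Keep hits whose largest ORF matches your main protein (E below 0.1). Given at least ten, calculate the fraction with the uORF match inside that ORF.
- Align a few cotton RNA-seq runs with HISAT2, on Galaxy if memory is tight. Inspect suspects in IGV for splicing that removes the stop and joins the frames, and for reference indels.

Set aside fractions of 0.3 or more, checking that this rough cutoff keeps known regulators like the S-adenosylmethionine decarboxylase uORF. Keep those just below as unresolved. Skip Ribo-seq unless processed tracks exist, since footprints alone rarely settle this.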